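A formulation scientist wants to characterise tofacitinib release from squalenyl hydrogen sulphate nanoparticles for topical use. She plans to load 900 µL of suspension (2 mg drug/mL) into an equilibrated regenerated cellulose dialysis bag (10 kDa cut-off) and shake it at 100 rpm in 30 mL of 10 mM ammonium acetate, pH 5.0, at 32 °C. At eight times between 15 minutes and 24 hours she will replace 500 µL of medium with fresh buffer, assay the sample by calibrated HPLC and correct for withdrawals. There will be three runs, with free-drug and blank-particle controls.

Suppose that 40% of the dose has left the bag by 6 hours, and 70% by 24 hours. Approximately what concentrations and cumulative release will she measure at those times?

She will measure roughly **23 µg/mL at 6 hours and 40 µg/mL at 24 hours**, giving corrected cumulative releases of **about 40% and 70%**.

The bag holds 0.9 mL × 2 mg/mL = 1.8 mg, so 0.72 mg and 1.26 mg have left it at those times. In 30 mL, these amounts correspond to 24 and 42 µg/mL. Each sample removes about 1.7% of the medium, making the actual readings slightly lower, and her correction adds that drug back.

Breakdown would lower the figures only if an appreciable fraction degraded within a day. Tofacitinib is mainly vulnerable to alkali and harsher conditions, so loss at pH 5 and 32 °C should be negligible, as her free-drug control will let her see.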